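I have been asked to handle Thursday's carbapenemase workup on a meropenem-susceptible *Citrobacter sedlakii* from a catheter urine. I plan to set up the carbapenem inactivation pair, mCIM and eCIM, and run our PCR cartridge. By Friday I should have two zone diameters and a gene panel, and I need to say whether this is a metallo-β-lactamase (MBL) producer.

Two positives won't settle it. With extra SED-1 gene copies, this species can give both without an MBL. The heavy inoculum lets weak serine activity drain the disk, though EDTA's contribution is unexplained. Nor can I dismiss an MBL on negative PCR, low MICs or ceftazidime-avibactam susceptibility, since IMP-27 can fit all three.

I'd repeat the mCIM with imipenem versus imipenem-relebactam, beside KPC, NDM and negative controls. Zone recovery would support a serine enzyme, possibly still a carbapenemase. For a double positive without an MBL gene, I'll write "class unconfirmed", keep precautions, run that comparison and sequence if unresolved.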